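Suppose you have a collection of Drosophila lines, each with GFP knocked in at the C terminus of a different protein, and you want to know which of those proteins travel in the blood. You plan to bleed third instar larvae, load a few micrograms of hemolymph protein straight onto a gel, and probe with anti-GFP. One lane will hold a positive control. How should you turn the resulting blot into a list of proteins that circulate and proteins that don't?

A band appears when a protein reaches the blood, still carries its tag, and gives signal above background. You care about the first condition, but a blank can come from any of the three. In fact, this kind of blot misses roughly half or more of tagged proteins known to circulate. So a blank demonstrates neither failed secretion nor weak expression.

Your single control shows that the blot works. To learn how often it misses, you need several known circulating proteins, tagged just like your candidates. Run them beside an untagged line, at your usual load and at several times that. Nobody can promise that the extra material will help, so compare the two. Count the known proteins lacking a band of the right size above background, then count your candidates at the same load. If both groups do similarly badly, assay misses could explain your blanks, though that confirms no particular candidate.

If nearly all the known proteins appear at one load, use it and take blanks more seriously. If many stay missing, write "inconclusive" and try another assay before discarding anything.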